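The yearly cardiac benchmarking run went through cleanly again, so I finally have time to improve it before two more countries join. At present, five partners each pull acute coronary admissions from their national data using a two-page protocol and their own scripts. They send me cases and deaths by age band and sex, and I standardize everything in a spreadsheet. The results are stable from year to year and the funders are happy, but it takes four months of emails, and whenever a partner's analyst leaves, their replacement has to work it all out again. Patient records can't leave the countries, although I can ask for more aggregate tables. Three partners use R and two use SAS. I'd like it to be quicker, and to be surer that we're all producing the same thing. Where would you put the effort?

I'd put it into one shared analysis program running on a common input format. Each partner then maintains only a local extraction script, and everything downstream is identical.

1. Define the input table, with one row per hospital stay and fixed names and formats. Settle transfers, readmissions, diagnosis position and the death window explicitly, keeping code lists in versioned files.
2. Write the cohort and aggregation steps once in R. Ask whether the SAS partners can run it on an exported file, and maintain a SAS version only if they can't.
3. Circulate about 100 synthetic records with known answers, including awkward cases. Everyone must reproduce those answers before each run.
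4. Have the program output counts after each exclusion, code frequencies, missingness, and cases and deaths by length of stay, with small cells suppressed. These expose extraction differences that the synthetic test can't.
5. Replace your spreadsheet with a script that checks submissions, standardizes them and flags changes from last year.

Also ask whether each country records emergency department infarction deaths as admissions, since omitting them flatters mortality. Unusually few arrival-day deaths are the clue. If practice differs, also report rates with those deaths added to numerator and denominator, or with all same-day stays (identical admission and discharge dates) excluded everywhere.

If time is short, start with the test data and extra tables, which work with existing scripts. Stable results can hide stable disagreements. A full model such as OMOP is worthwhile only if partners already use it or you plan many other studies.

Pilot with one R and one SAS partner on last year's data, then let the newcomers test your written instructions.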